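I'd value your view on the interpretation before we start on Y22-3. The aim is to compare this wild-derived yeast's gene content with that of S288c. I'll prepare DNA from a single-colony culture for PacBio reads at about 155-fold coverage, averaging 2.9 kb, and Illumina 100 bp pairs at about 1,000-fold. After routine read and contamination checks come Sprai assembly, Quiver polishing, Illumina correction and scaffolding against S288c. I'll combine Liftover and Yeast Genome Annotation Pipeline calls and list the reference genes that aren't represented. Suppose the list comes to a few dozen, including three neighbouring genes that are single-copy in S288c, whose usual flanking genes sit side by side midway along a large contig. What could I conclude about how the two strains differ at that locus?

The main way a list like this misleads is that genes fall into assembly gaps and are scored as absent. Scaffolding against S288c can disguise this by placing separate contigs next to each other. Your locus, however, lies midway along a contig, so its flanks are joined by continuous sequence assembled from Y22-3 reads, independently of the reference. There is no gap in which three genes could hide, and no intervening sequence for the annotation tools to overlook. Gaps remain a fair concern for other entries, particularly subtelomeric genes and repeated families.

The assembler could also have joined two repeats, such as Ty elements, and skipped the sequence between them. A full Ty is about 6 kb, longer than your average read. But that error should leave a repeat at the junction, and three unique genes sequenced at this depth should still assemble elsewhere and be annotated. Losing them altogether while making a clean false join is very unlikely. At 155-fold coverage, many PacBio reads should cross a simple junction with unique sequence on both sides. You can confirm this with the data you will already have by viewing those reads and mapping the Illumina pairs to S288c. Expect essentially no coverage over the three genes and roughly 1,000-fold over their flanks, which would also exclude closely matching copies elsewhere.

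You could conclude that this is a real structural difference in gene content: Y22-3 lacks the three-gene segment that S288c carries between those flanking genes. Describe it as a deletion relative to S288c, and give its breakpoints and size. Establishing whether it was lost in the Y22-3 lineage or gained in that of S288c would take other strains or an outgroup such as S. paradoxus, and the remaining genes on your list each need their own supporting evidence.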